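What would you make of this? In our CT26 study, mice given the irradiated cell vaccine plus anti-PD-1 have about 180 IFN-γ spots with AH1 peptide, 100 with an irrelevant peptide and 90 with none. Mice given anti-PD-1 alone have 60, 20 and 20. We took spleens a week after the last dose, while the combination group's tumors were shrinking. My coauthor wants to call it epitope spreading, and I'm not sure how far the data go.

The data suggest a stronger AH1 response plus more IFN-γ secretion without added peptide, but they don't show epitope spreading. Subtracting the irrelevant-peptide control gives about 80 AH1-specific spots with the combination and 40 with anti-PD-1 alone. That twofold difference still needs testing with each mouse's own background subtracted.

The irrelevant peptide adds essentially nothing over medium (100 versus 90), so there is no evidence that it is recognized. And assuming the vaccine is irradiated CT26, AH1 is already a vaccine antigen. Spreading means new responses to epitopes beyond those that the vaccine primed.

The raised background most likely reflects cells activated in vivo that keep secreting on the plate, which is unsurprising a week after dosing and during tumor regression. These could be T cells of any specificity, including AH1, or NK cells. The other serious possibility is a response to bovine serum proteins, if the vaccine cells were grown in FBS and your assay medium contains it. Even commercial serum-free media can contain proteins and raise background in just one immunized group.

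With frozen cells from both groups, I'd first compare your assay medium with base RPMI without serum, albumin or serum substitute, with and without an overnight rest. Keep total time without protein within 24 hours. Loss of background in RPMI with the AH1 response intact points to medium reactivity, while a fall after resting in both media favors recent activation. CD8, CD4 or NK depletion would identify the source. In the next study, add a vaccine-only arm and a harvest three to four weeks later.

To pursue spreading, test defined CT26 epitopes after vaccination and again after regression, including vaccinated mice without tumors. Even then, new responses mainly show greater breadth, because a whole-cell vaccine could prime them directly. The convincing test uses an antigen present in the tumor but absent from the vaccine.

For now, if the statistics hold, you could write: "Combination treatment increased AH1-specific IFN-γ responses and was associated with higher IFN-γ secretion in the absence of added peptide." Show all three conditions and leave spreading as a possibility in the discussion.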